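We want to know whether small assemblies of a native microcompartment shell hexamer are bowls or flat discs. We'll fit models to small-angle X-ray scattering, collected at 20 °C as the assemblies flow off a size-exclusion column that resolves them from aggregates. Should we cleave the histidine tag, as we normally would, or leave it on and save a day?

Aggregates are the usual fear in scattering, but your column separates them before they reach the beam.

Removing a tag before measuring a pliable assembly does call for thought, because a specimen that loses its tether may have to be stuck directly to a support, whose shape it can then adopt. In AFM, untagged hexamers brought onto mica with magnesium and extra protein can look flat, probably for that reason. There, one keeps the tag and works near pH 6.5.

Such flattening needs a surface to pull on the sheet, however, and your signal comes from particles tumbling in solution. A tag would have nothing to tether them to, and would add scattering from residues that the native protein lacks. Cleave it as usual, run the column in your normal buffer, and fit both models.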